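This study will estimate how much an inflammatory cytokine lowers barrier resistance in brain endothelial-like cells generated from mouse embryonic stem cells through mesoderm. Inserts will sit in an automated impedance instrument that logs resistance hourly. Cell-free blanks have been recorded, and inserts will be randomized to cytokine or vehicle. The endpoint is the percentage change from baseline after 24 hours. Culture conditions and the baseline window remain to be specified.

Baseline will be taken on the resistance plateau, provisionally day 7, with exposure completed within days 5–10. A 48-hour baseline, customary for human iPSC models, would confuse cytokine injury with delayed maturation, because resistance in these cells more than doubles between days 3 and 7, reaching roughly 350–400 Ω·cm². Inserts will receive collagen IV/fibronectin, as laminin-511 would roughly halve the starting resistance. Medium containing retinoic acid will be renewed daily. Because this timing is established for only one line, dosing will wait until successive pre-feed readings have levelled off.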